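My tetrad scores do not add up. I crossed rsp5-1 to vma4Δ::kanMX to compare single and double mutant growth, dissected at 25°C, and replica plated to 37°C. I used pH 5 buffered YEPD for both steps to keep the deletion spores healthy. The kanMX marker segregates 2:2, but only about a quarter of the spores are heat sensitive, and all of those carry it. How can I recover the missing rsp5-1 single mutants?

You probably have them already, scored as wild type. On pH 5 buffered YEPD, rsp5-1 alone is suppressed and grows at 37°C, while rsp5-1 with a vma deletion grows very poorly. Your heat-sensitive quarter is therefore likely to be the double mutants, and another cross scored this way would give the same puzzle.

Take the spores lacking kanMX and spot them, with wild type and the rsp5-1 parent, on both unbuffered and buffered YEPD at 25°C and 37°C. About half should fail at 37°C without buffer yet grow with it. Those are your single mutants. Watch the parent closely, since this effect has not been widely tested across backgrounds. Should it grow on both warm plates, check the stock and incubator.

Confirm the presumed doubles by sequencing RSP5 and by poor growth at pH 7.5. Finally, put several spores of each genotype together on pH 5 plates at both temperatures. Normalize growth to wild type, and call an interaction where the double falls clearly below the two single-mutant values multiplied together.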